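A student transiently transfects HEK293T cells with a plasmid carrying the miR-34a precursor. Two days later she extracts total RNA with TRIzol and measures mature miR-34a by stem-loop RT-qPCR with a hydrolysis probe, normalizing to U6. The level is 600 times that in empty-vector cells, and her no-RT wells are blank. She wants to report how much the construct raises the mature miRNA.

**What else could produce this signal?** Plasmid survives TRIzol extraction, and the assay can detect DNA encoding the precursor, even with a probe.

**Don't the blank wells exclude that?** They do not, because most of the DNA signal also requires reverse transcription.

**What should she do?** She should split the RNA, digest one aliquot with DNase I, mock-treat the other, and reverse transcribe both. With ΔCt = Ct(miR-34a) − Ct(U6), inflation is approximately 2^(ΔCt treated − ΔCt mock). She should recalculate overexpression using treated RNA from both groups.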